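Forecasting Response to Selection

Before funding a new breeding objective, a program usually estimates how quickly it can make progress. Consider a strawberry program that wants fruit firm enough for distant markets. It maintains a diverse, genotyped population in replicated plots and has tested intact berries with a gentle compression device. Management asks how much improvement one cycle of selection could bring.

The customary calculation puts the device's readings straight into the breeder's equation, but this can make a responsive trait look unpromising. Expected gain is selection intensity × accuracy × additive genetic standard deviation, and accuracy depends on the phenotype. Non-destructive compression can capture considerably less inherited variation than trained people feeling skin and flesh separately.

Before forecasting, therefore, have jointly trained assessors assign two nine-point scores to freshly picked berries, one for skin by rubbing and one for flesh by squeezing. Take any device readings beforehand. Correct the genotype means for assessor and picking date.

For all three measurements, obtain H² = Vg/(Vg + Ve/r), using genotypic variance Vg, residual variance Ve and r replicates. Estimate predictive ability by predicting a random fifth of the genotypes from the rest, about 100 times. Unless the device performs equally well by both measures, forecast and select on skin and flesh as two traits.

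The advantage of touch has not been widely confirmed, and it may fade among uniformly firm lines. Repeat the comparison as the population improves.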